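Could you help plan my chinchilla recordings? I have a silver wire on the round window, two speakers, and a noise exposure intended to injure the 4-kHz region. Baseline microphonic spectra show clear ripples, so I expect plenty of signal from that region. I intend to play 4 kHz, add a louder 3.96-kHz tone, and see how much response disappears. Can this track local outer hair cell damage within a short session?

Play the louder tone at 4 kHz (55 dB SPL) and the quiet one at 1.9 kHz (30 dB SPL). Before and after exposure, subtract complex amplitudes at 1.9 kHz: quiet alone minus both together.

Your original pair isolates cells whose currents largely cancel, leaving a difference about 18 dB below the single-tone microphonic. Even that produces 2-dB ripples. Wider spacing selects currents nearly in phase, giving a difference about 8 dB down with roughly one-tenth the averaging. Assign any loss to the louder tone's place, 4 kHz.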